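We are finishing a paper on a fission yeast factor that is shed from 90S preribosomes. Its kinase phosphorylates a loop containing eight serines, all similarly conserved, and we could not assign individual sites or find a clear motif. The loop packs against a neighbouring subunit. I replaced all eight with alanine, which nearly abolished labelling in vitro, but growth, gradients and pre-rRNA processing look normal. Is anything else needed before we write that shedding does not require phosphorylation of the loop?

Yes, you need mutants with fewer substitutions. Your result fits dispensable phosphorylation, but it also fits a loop so altered that it no longer needs phosphate to detach from its neighbour. A partly mutated loop could still hold on while missing the release signal. Such a defect can vanish entirely in a full mutant, which is why the two are best made together.

1. Number the serines one to eight. Since no core stands out, make three alanine blocks covering one to four, five to eight, and three to six.
2. Integrate them at the native locus and confirm comparable protein levels.
3. Run growth assays and gradients on all three beside wild type, your existing mutant and, if it lives, the deletion. Rank them by the share of factor in the 90S fractions.
4. Treat the most retained block as your core. Make overlapping pairs within it, extend it by one serine, and mutate only the serines outside it. Keep following the strongest retention.
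5. Check that mutant for stalled pre-rRNA processing, and see whether overexpressing it inhibits wild-type cells.
6. Substitute glutamate at the same positions. Recovery supports release by phosphorylation, while failure may just mean poor mimicry.
7. Repeat the labelling with the partial and full mutants side by side. A sick partial mutant that labels better than your healthy full mutant points towards bypass.
8. Compare salt extraction from purified particles, or deplete the kinase. Easier extraction or continued shedding of the full mutant would support that reading.
9. If the blocks have only faint effects, cross them to a mild allele of the neighbouring subunit, provided it helps displace your factor.

I cannot promise a hidden defect. The idea rests on a single protein whose binding strength was not measured, so step 8 matters. For now, write only that the eight-alanine protein is shed normally.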